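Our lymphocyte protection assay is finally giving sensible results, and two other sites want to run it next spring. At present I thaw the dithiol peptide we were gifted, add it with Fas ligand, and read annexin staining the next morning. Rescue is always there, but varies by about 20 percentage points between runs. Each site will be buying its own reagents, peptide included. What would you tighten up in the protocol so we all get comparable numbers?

Tighten the peptide specification first. Get the gift's exact sequence, terminal modifications, salt and redox state, then have everyone buy from one reserved lot, at least 95% pure, preferably as acetate. Spell out any acetylation and amidation, because suppliers default to free ends, which can make a short peptide with terminal cysteines toxic. Dose by net peptide content and compare it with the gift before spring, including peptide-only wells.

Oxidation in thawed stock is my best guess for your variation. Switch to dry, single-use aliquots, dissolved fresh and checked with Ellman's reagent, accepting at least 90% of expected thiol. If low, reduce with dithiothreitol and match its carryover in all controls.

Fas ligand potency varies widely, so specify one product and any crosslinker, and have each site titrate to about 50% apoptosis. Fix the cell source, density, serum lot, incubation time and gating, including a viability dye.

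Report rescue relative to each run's untreated and Fas-only controls, and start with three pilot runs per site on shared frozen cells.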